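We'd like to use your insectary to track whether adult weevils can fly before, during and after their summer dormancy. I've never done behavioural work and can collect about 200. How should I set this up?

I'd use a simple takeoff test on fresh beetles at each stage, backed by dissections. Weevils can stop flying because they are unwilling or because their flight muscles have shrunk, and you'll want to know which. First check a few for full hindwings, since some species and populations are flightless.

- Use 20 for a pilot while they are still active. If you can't get flight then, later zeros will mean little. Allocate 40 each to before, during and after dormancy, leaving 60 for deaths, a dormant pilot or an extra time point.

- Keep them in several ventilated cages with host foliage, water and litter or corrugated card to hide in, at field temperatures and day length. Judge dormancy by hiding and reduced feeding, and its end by feeding resuming.

- Test at about 25 to 28 °C under bright overhead light, at the same time of day, after an hour to settle. If the species flies at dusk, use dim light then instead.

- Put five marked weevils in a dish with an upright stick to launch from, inside a mesh cage. Coat the dish wall with Fluon to stop them walking out. Film for 30 minutes, scoring wing opening, takeoff and time to takeoff. Many weevils feign death, so start timing five minutes after handling.

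- Toss each nonflier gently three times over a cloth and note whether it opens its wings. Then dissect 15 to 20 per stage, including fliers, for flight muscle size, fat and reproductive state.

- Dormant beetles that can fly may ignore both light and tossing. If yours do, try spares on a wet earthen tile half submerged in a tray of water, clear of the walls. This prompts takeoff in a darkling beetle that avoids wetness, as flying is the way out, but may not suit weevils. If it works, add it before dissection, in this and later rounds, and score it separately.

Report the proportion flying, with cage and test group recorded. Forty per stage will reveal large changes, such as 60% falling to 20%, but not subtle ones. Good muscles without flight suggest unwillingness, while withered ones indicate inability.

If they won't launch in the pilot, try a day without food, then tethering by the pronotum and lifting their feet clear. Flight mills are only worth the effort if you need duration or distance.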